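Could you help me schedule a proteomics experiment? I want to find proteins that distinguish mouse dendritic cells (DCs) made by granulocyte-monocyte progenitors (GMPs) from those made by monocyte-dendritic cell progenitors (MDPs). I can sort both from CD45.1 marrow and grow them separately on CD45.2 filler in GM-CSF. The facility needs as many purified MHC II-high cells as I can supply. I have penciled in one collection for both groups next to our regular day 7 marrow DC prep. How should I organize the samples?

Extend the experiment to three weeks. Day 7 suits MDPs, but GMP-derived DCs peak after the second week, so your GMP sample would contain very little material. Waiting two more days will not solve that.

Seed 500–1,000 progenitors with 50,000 filler cells per well, and exchange half the GM-CSF medium every three to four days. Provisionally collect the GMP wells between days 16 and 21. Because this timing comes from a single laboratory, run a pilot with counts on days 7, 14, 17 and 21. Choose the day with the largest value of live cells × CD45.1 fraction × DC fraction among CD45.1 cells.

Collect by gentle pipetting and sort live CD45.1+ CD11c+ MHC II-high cells. Expect the late GMP-derived DCs to be mainly CD32b-positive.

Keep extra MDP wells for that same late date, allowing for their lower yield by then. Comparing each lineage only at its peak would mix origin with culture age. By day 21, MDP-derived DCs also express CD32b and have nearly the same transcriptome as GMP-derived DCs.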